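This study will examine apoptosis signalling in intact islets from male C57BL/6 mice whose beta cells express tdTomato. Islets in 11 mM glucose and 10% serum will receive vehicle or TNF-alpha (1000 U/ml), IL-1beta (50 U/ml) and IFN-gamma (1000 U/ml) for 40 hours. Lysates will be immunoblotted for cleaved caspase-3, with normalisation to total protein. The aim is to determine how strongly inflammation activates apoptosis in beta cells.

**Interpretation.** This treatment kills about half of islet cells, including non-beta cells. Because a lysate pools every cell type, a stronger band cannot by itself be assigned to beta cells.

**Companion measurement.** Each preparation will supply matched islets for flow cytometry. These will be dispersed after treatment, combined with cells shed into the medium, stained with FVS520 and mixed with counting beads. Heat-killed cells will define the dead gate. Living cells will be divided into tdTomato-positive beta cells and tdTomato-negative non-beta cells. Dead cells will remain unclassified, since dying beta cells lose the reporter.

**Calculation.** For each living population, cell number equals gated events multiplied by beads added, divided by beads recorded. Survival equals cell number per starting islet after cytokines, divided by the corresponding vehicle value. Shares of the surviving cells will not be used, because they can stay constant while both populations shrink.

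**Reporting.** Claims of beta-cell death will rest on the beta-cell counts. The blot will be reported as whole-islet apoptosis signalling, with both survival values beside it.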